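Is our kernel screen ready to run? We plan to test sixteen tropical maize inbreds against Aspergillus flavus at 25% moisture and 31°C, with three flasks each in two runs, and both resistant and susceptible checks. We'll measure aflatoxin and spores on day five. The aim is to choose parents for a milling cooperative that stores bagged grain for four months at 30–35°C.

Best answer: Your replication is sound, but every replicate repeats the same condition. When candidates differ in the range over which they function, one condition can show a difference that doesn't exist elsewhere.

DNA repair has a good example. Damaged sites with a peptide attached seem to resist the enzyme APE1 in standard buffer, yet are slowly cut in a slightly acidic, low-magnesium one. Nobody knows why.

Your equivalent of the standard buffer is 31°C, near the bottom of the cooperative's range. You could approve a parent that offers no protection at the top.

At 35°C, maize that resists well at 31°C can become just as contaminated as a susceptible line. The fungus remains productive, and the kernel's defences probably weaken. So add a concurrent 35°C set, keeping moisture, isolate, duration and replication identical. If space is short, give just the finalists that second screen. Compare inbreds within each temperature, and advance those whose highest mean toxin level is lowest.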